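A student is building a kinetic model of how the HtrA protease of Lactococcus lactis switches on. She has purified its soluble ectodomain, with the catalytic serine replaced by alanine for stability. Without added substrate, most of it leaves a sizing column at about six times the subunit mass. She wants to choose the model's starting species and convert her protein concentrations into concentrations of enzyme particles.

**1. Should she divide her subunit concentration by six?**

Not yet. The substitution itself can make a monomeric HtrA purify as a hexamer, although how often is unknown.

**2. Would refolding to remove bound peptides settle it?**

No. The refolded protein still carries the mutation, which may alter its behavior even without ligands.

**3. What should set the starting species?**

She should restore the serine, purify natively, and size the intact, active, substrate-free wild type beside the mutant at matched concentrations. Gram-positive ectodomains can survive purification while active and can be monomers, so she should not default to three subunits either.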